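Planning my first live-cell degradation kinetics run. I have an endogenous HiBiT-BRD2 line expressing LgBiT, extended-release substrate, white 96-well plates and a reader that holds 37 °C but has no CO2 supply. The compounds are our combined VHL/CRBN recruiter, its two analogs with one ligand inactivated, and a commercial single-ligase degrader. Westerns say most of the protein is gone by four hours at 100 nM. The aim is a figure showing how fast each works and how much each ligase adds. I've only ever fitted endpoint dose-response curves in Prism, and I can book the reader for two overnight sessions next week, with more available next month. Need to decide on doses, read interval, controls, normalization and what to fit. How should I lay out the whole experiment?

Use night one to pilot and night two for the comparison, then reach three independent runs next month.

- Seed 10,000 to 20,000 cells per well the day before, filling edge wells with PBS.
- Equilibrate in CO2-independent medium with serum and Endurazine for 2.5 hours, then read a baseline.
- Test seven half-log doses, 1 nM to 1 µM, in duplicate. The remaining four inner wells take DMSO.
- Dose quickly, seal, and read every five minutes for 16 hours.
- In the pilot, check viability and rescue by 1 µM MLN4924.

Divide each well by its baseline, then by time-matched DMSO. Fit Prism's one-phase decay, excluding lag and rebound. Plot rate and Dmax against dose.

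The analogs may accumulate differently from the parent, distorting each ligase's apparent share. So next month, titrate the parent alone and after pretreatment with 20 µM VH298 or pomalidomide (or in ligase knockouts). Normalize to competitor alone, and confirm each blockade with a matching single-ligase degrader. Compare potency and plateau rates, excluding hooking doses, though contributions needn't add up.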